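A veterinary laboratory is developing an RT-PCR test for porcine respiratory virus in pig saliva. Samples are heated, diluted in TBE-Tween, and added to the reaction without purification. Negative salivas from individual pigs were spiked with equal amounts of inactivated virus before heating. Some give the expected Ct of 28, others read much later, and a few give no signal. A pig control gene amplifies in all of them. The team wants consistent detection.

**1. Most people would first vortex harder just before pipetting. Would that help?**

It could make matters worse. Mixing suspends particles that probably inhibit the reaction, delaying Ct or erasing detection. Instead, finish mixing when the buffer goes in, stand the tubes upright for at least five minutes, and pipette only supernatant. Let any disturbed tube settle again.

**2. How can the team tell whether this works for pigs?**

Support comes from human saliva, and laboratories have had mixed results, so they must check. They should test a few dozen individually spiked salivas both mixed and settled, in replicate, comparing detection rates and Ct delays. At full efficiency, apparent fold loss is 2^(observed Ct − expected Ct). A reading of 34 would therefore mean a 64-fold loss.

**3. Does a normal control gene prove that a settled sample is virus-free?**

It does not. Viral signal can vanish while a host target, such as RNase P in humans, amplifies normally. Test a separately spiked aliquot, and extract RNA or collect a swab if the spike fails or infection remains likely.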